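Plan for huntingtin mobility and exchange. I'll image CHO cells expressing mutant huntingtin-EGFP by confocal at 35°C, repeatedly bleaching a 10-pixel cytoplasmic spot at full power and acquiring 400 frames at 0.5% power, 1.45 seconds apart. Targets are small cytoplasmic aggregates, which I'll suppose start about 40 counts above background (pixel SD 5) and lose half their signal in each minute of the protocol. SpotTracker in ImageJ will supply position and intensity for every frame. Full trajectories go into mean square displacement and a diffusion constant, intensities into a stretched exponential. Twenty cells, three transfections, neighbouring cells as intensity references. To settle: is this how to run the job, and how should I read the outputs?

I first want to know how long there is something to track. Four hundred frames at 1.45 seconds take nearly ten minutes. The aggregate starts at 40 counts, eight times the pixel noise, but falls to 20 at one minute, 10 at two and 5 at three. By five minutes it is about one count. Pooling several pixels helps, but even a threefold gain in signal to noise buys only about another minute and a half.

What does the tracker respond to after that? It finds a bright path within its movement constraints, and returns coordinates even if no aggregate is present. In empty cytoplasm it would link noise peaks into a plausible random walk. Here, roughly two thirds or more of each trajectory could be that walk, so the diffusion constant would largely reflect noise and search settings. An aggregate drifting out of focus would cause the same failure sooner.

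The intensities inherit the problem. Because the tracker selects bright pixels, it will tend to report a floor above background after the aggregate vanishes. A stretched exponential could turn that floor into an apparent immobile fraction or spread of exchange rates, although the supposed decay is a single exponential. Neighbouring cells correct for imaging bleaching, but cannot remove this selection bias.

So I wouldn't analyse the full trajectories. I would cut each at a preset detection threshold, roughly three to four noise SDs, which means about the first 40 to 60 frames, extending that only if simulated dimming spots on real backgrounds are tracked accurately. I'd also track aggregate-free cytoplasm to see the false motion and intensity floor. For mobility, I'd fit short lags with a localisation-error offset, preferably in separate movies without spot bleaching. For exchange, I'd fit background-subtracted, reference-corrected intensities from valid frames, starting with a single exponential. I'd expect about 0.7 per minute before correction, reflecting both release from the aggregate and depletion of the soluble pool.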